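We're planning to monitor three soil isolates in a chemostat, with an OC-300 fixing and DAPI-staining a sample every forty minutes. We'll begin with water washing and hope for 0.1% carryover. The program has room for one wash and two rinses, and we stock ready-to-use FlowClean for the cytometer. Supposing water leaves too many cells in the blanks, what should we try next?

Anything you put in that wash slot goes where the next sample will sit and stain. A wash therefore has two jobs, removing the old specimen and sparing the new one, and making it harsher can defeat the second without helping the first. Blanks won't warn you, because they only report on removal.

The tempting move is FlowClean straight from the bottle. But both neat and 10% solutions can alter DAPI fingerprints after two rinses, probably through leftover protease and detergent, so your chemostat could appear to change when it hadn't. Neat cleaner also turns out to be little better than water at removing cells.

Try 5 mL of FlowClean plus 495 mL of ultrapure water. Run this 1% solution through the ports, syringe, chambers and tubing, then rinse twice with ultrapure water. Check each isolate separately with about ten culture and blank pairs, as some species barely benefit, and compare its pattern with a manual preparation. Give up the 0.1% target, and plan your analysis around carryover of roughly 1–4%.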